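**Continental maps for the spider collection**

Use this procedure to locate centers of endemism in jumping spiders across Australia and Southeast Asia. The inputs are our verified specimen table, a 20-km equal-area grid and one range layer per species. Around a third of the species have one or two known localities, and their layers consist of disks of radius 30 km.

The natural first move is to sum 1/A, the inverse of range area. However, disks usually underestimate ranges, so this makes collecting localities look like centers.

1. Weight every species by **1/(A + c), starting from 60,000 km²**. Damping must reach plausible true ranges, which disk-sized floors cannot do.
2. Sum by cell and outline the top 10% of land, giving comparable centers.
3. Run c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². The starting value has only visual support, and a narrow series hides shared artifacts.
4. Select the smallest c that suppresses most disk-sized islands but preserves well-documented small centers, since excess yields mere richness. Poor dispersers and regional maps may need less. Record which centers change.
5. Compare with smoothed record density, because bias lingers. Model log rarity from density, climate, elevation, realm and vertebrate rarity with a random forest tuned by spatial cross-validation. Predict at maximum density everywhere to see which centers depend on effort. New ones need field surveys.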